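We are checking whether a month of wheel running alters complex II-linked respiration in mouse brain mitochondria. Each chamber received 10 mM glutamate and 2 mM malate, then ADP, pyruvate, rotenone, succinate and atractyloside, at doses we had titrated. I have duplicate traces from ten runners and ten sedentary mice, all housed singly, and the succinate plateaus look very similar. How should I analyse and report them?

An ordinary two-group comparison will do. Similar succinate rates are suspect when the run begins with α-ketoglutarate and malate, because that mixture can hold down both groups even after rotenone, probably through oxaloacetate inhibition of complex II. Your chambers began with glutamate, which removes oxaloacetate, and received no α-ketoglutarate. You can read the plateaus as they stand.

Take a stable window after succinate and before atractyloside, apply your usual background correction, and normalise to mitochondrial protein. Average the duplicates so that each mouse contributes one value. Compare the groups with Welch's t-test, or include isolation day as a block if you prepared them in matched batches. Do the same for the rate after atractyloside, and show both absolute rates beside the respiratory control ratio.

Plot the individual animals, list the additions in order, and give the difference with its 95% confidence interval. If that interval excludes changes large enough to matter, report that complex II-linked capacity was similar in running and sedentary mice.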